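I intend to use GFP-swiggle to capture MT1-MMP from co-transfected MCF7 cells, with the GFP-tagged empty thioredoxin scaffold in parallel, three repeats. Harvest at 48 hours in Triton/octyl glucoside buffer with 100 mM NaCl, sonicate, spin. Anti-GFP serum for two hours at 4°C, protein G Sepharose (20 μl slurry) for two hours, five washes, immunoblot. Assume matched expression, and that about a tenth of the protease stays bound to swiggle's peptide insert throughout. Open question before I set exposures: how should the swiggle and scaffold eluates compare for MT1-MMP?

Let's follow the protease through both tubes. Anti-GFP captures swiggle and the empty scaffold about equally, but only swiggle carries the binding insert. We are assuming that a tenth of the protease stays attached, so recovery can approach 10% of input, reduced by any bait we fail to capture.

Could an overexpressed membrane protein simply stick to the beads? Some may, but both tubes contain the same beads, serum and amount of protease. To erase the contrast, background would have to reach several percent of input. After Triton and octyl glucoside extraction, clearing and five washes, we would expect well under 1%, as a rough estimate. The scaffold lane measures that background directly. Bait sticking to beads would merely recover more of its real partner.

We should also consider the antibody heavy chain, at roughly 50 to 55 kDa, near MT1-MMP at about 55 to 65 kDa. It could crowd our band if the secondary recognises the precipitating antibody. A blotting primary from another species with a cross-adsorbed secondary, or a light-chain-specific secondary, deals with that.

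So we expect a clear MT1-MMP band in the swiggle eluate and little or none in the scaffold eluate, with similar GFP bait recovery. If we load the whole eluate, its band should be at most about as strong as a 10% input lane. We can run 2% and 10% inputs, set an unsaturated exposure on those and the swiggle lane, then take a longer one to show the scaffold background.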